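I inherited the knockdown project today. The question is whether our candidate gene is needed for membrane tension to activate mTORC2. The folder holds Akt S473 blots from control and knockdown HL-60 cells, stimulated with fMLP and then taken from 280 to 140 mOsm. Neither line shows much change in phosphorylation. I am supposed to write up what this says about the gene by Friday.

I can't interpret these blots until I know that tension rose. Stimulated HL-60 cells can absorb a halving of osmolarity with no detectable change in tether force, so flat bands may just mean that neither line received a mechanical stimulus.

I'll titrate down to 70 mOsm, which takes three volumes of water with fMLP maintained. There I expect increased force and loss of polarity. Experience elsewhere is inconsistent, so I need to see this in our lines. I'll take AFM tether measurements on each cell before and about five minutes after dilution, then repeat the blots at the least severe dose that reliably raises force in both.

I also need to compare their baselines. Lines that start at different tensions can converge at 70 mOsm, and endpoint measurements would hide that.

If the knockdown then blunts Akt phosphorylation, I'll confirm it using 40% radial stretch, with cells plated on pre-stretched substrate as controls, since heavy dilution does more than raise tension. Friday's report will say that the gene's role is still untested.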